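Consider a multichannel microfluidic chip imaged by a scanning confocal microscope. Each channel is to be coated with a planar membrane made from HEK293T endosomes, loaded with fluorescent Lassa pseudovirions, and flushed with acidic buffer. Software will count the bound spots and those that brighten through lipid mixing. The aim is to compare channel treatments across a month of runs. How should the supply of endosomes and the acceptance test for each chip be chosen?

Most people would freeze one batch at −80 °C and accept any chip that binds enough spots. To see why that fails, write the expected number of fusion events as

F = D × m × t,

where D is the docked count, m is the fraction fusing on an untreated membrane, and t is the relative effect of treatment.

A binding test measures only D. Freezing the endosomes leaves D normal, but the membrane comes out malformed and m collapses. Then F is near zero whatever t is, and an inert treatment resembles a powerful blocker. Changing the microscope cannot help, because the fault is in the membrane.

At 4 °C, m stays usable for two weeks while declining by about a quarter. That figure is too rough to serve as a correction, so measure m in a vehicle channel made from the same preparation that day:

t = (F/D in the treated channel) ÷ (F/D in the vehicle channel).

Storage loss cancels, provided the denominator is well above background. Therefore refrigerate the endosomes, replace them fortnightly, and accept only chips with smooth membranes and a fusing vehicle control.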